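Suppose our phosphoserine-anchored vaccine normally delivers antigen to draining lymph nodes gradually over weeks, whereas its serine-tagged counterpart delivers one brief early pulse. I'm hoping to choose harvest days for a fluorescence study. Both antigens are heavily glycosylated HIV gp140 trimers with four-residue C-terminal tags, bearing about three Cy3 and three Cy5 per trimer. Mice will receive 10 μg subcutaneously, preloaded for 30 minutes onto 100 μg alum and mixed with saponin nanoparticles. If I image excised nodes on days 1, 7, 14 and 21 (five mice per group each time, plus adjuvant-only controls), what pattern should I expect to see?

Let's separate arrival from retention, because a node image shows what has arrived minus what has been cleared. An early pulse meets little specific antibody, so most trimer passes through the sinuses or is degraded. Antigen arriving after the first week meets antibody, forms complement-coated complexes and can be held on follicular dendritic cells.

Now, what else do our ingredients do? The glycans can bind mannose-binding lectin, which might give the pulse lasting follicular retention too. That route strongly favours multivalent particles, though, so we expect only modest capture of free trimers. Saponin increases lymph flow and antigen entry, but does so in both groups. Alum anchoring, and any competition from phosphate, is already reflected in the delivery kinetics we are assuming.

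The dyes also do more than mark location. Cy3 transfers energy to Cy5, so cleavage can brighten Cy3, and dye can outlast intact protein. We should therefore measure amount by directly exciting Cy5. Six dyes on such a large trimer are unlikely to redirect it, and our adjuvant-only nodes cover autofluorescence.

So we expect the serine group to be strongest on day 1, mainly in subcapsular and medullary sinuses, and faint from day 7 onward. The phosphoserine group should start weaker, then build up in follicles, probably most clearly around day 14, with signal persisting on day 21. Those four days suit the comparison, although day 1 may miss the pulse's true peak. Add CD35 staining, because concentrated follicular signal can look unimpressive in whole-node totals.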